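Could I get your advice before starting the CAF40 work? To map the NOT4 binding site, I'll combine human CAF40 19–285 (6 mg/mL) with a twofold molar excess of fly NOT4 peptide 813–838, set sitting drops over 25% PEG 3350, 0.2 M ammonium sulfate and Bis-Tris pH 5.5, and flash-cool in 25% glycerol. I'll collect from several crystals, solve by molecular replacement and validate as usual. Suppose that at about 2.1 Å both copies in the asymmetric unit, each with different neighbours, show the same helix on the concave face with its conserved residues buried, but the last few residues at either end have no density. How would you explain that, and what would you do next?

I'll start with what missing density means. A map averages over many molecules, so residues that adopt many positions fade out. A bound peptide is usually held by its central contacts while its ends fray, and here the conserved residues are the ones that are ordered and buried.

What differs between this crystal and the complex in solution? The obvious thing is the lattice, which could push a short peptide into a convenient groove. But the two copies have different neighbours, so packing would have to produce the same helix, position and register twice through different contacts, while also happening to bury the conserved side chains. I find that very unlikely.

Comparing the copies doesn't cancel what they share, namely pH 5.5, PEG, sulfate, glycerol and a fly peptide paired with human protein. Those could alter affinity or a peripheral salt bridge. To change the answer, though, they would have to create a different binding site. CAF40 is highly conserved, and burial of a conserved motif is much better explained by real recognition. I would simply check that no sulfate or protonated histidine is central to the interface.

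Could the ends have been cleaved? That is possible, but it would require trimming at both ends to explain something that ordinary mobility already predicts, and it would leave the observed site intact.

I would conclude that the helix marks the real NOT4 binding site on the concave face, with flexible termini that make no fixed contacts. I would model only the residues supported by density, confirm the register with an omit map and report the rest as disordered, without trying to recrystallise for their sake. Next I would mutate buried residues on each partner and measure binding by ITC or pull-down near neutral pH, including longer NOT4 and matched-species proteins. I expect interface mutations to weaken binding sharply and trimming the disordered ends to matter little.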